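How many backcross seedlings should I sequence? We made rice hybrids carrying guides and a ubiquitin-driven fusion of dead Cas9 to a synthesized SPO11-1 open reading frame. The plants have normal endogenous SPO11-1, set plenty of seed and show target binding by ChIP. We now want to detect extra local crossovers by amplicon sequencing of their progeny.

**Best answer:** Hold off on sequencing. Neither binding nor fertility in that background proves activity. Intronless fusions can fail to complement rice spo11-1 mutants, so yours probably won't add crossovers, however you count them. Rebuild with the genomic gene, introns included, and require restored seed set in homozygous nulls relative to dCas9-only plants.

If you prescreen pollen, run a blend of both parents' pollen too and subtract its recombinant rate, since artifacts can match genuine short-interval events. Reports of stimulation conflict, so test yours against siblings lacking guides.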